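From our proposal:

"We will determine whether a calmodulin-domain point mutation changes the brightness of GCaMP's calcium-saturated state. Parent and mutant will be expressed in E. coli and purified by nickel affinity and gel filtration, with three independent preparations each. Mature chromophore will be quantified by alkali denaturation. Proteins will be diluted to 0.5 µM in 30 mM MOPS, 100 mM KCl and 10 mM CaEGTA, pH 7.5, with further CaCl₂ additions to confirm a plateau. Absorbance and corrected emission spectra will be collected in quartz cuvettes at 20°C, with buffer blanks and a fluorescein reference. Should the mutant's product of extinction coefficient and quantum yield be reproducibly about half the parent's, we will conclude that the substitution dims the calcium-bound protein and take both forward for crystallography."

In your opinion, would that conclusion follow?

What I need to know is whether each mutant molecule is really calcium-bound when the light reaches it. A calmodulin substitution could weaken binding, and a partly occupied sensor would look dim. In nominally equimolar CaEGTA, free calcium is roughly in the ten-micromolar range and sensitive to the exact ratio, so a weakened mutant might fall short. However, the further CaCl₂ additions exceed the chelator's capacity and establish a plateau, which answers that concern. Calcium binding to EGTA releases protons, but little unbound EGTA remains, and 30 mM MOPS should absorb them.

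Earlier in its life, the protein must fold and mature in E. coli, and the mutant might do either less efficiently. Normalizing to mature chromophore by alkali denaturation keeps immature molecules from lowering the extinction coefficient. Gel filtration removes aggregates, and independent preparations make one damaged batch an unlikely explanation.

In the cuvette, the protein sits at a mild temperature and ordinary ionic strength. At 0.5 µM, I roughly estimate a peak absorbance of 0.02 to 0.04 over one centimetre. That is low enough to make inner-filter effects small, yet sufficient for a properly blanked instrument to resolve a twofold difference. Some protein may stick to the quartz, but a single substitution seems unlikely to cause selective loss of half the sample. Errors in the fluorescein reference largely cancel between parent and mutant.

The mutation could also raise the chromophore's pKa, leaving more of it protonated at pH 7.5. That would be a real mechanism of dimming in the calcium-bound protein, and the absorbance spectra would show it as a stronger band near 400 nm. Your conclusion does not depend on which mechanism operates.

I am confident the conclusion would follow under the stated conditions, with little risk of mistaking incomplete saturation or maturation for dimming. I would go ahead as planned, including the crystallography.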